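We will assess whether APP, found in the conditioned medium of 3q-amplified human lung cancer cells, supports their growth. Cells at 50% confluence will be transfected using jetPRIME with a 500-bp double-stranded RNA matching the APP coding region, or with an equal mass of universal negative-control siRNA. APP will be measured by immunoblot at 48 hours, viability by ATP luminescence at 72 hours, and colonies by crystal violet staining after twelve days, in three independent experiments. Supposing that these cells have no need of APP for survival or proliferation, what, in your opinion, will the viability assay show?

The ATP signal will most likely fall, perhaps sharply, relative to the control, even though the cells do not need APP.

The cause is the length of the RNA. Human cells treat cytoplasmic double-stranded RNA longer than about 30 bp as a sign of viral infection. A 500-bp duplex activates PKR, which halts translation, the OAS–RNase L system, which degrades RNA, and RIG-I-like receptors, which induce interferon. Growth arrest and apoptosis commonly follow well within 72 hours. The control siRNA, at roughly 21 bp, largely escapes these sensors, so matching the mass does not match the response. Some cancer lines have weakened sensing, which makes the size of the drop uncertain, but loss of all these pathways cannot be assumed.

Could fragments of the duplex also silence unintended genes? They could, but that is a minor contribution beside a general shutdown that requires no sequence match at all.

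The other readouts will not expose the error. Colonies will probably decline too, and APP may fall on the blot simply because protein synthesis is suppressed. All three repeats could therefore agree on a false dependence.

Replace the long duplex with two or three independent 21-nucleotide APP siRNAs, at the same low concentration as the control, and confirm any growth defect by rescue with siRNA-resistant APP. If APP is dispensable, that experiment should show knockdown with essentially unchanged viability.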